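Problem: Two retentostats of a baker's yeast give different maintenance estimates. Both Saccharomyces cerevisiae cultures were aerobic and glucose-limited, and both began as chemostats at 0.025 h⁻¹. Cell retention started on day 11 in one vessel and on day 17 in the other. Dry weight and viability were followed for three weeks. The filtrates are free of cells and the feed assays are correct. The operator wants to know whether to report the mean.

These estimates come from cells adapting to dwindling glucose, and time spent in the preceding chemostat can alter that adaptation even after steady state. In recombinant Komagataella phaffii, about an extra week can nearly double maintenance and reduce viability and biomass yield. That evidence is narrow, so do not assume the same effect in baker's yeast. Report each estimate separately with its chemostat duration, because averaging could hide a real difference. As a precaution, repeat with one capped duration for both vessels. Replicated runs at both durations will show whether your yeast is sensitive.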